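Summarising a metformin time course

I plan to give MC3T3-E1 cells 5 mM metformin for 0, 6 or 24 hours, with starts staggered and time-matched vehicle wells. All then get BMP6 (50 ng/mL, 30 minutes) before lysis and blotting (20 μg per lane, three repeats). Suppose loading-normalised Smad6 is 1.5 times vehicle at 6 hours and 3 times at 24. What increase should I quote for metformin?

Quote both values with their exposure times: "In MC3T3-E1 cells, 5 mM metformin increased Smad6 protein to 1.5 times time-matched vehicle at 6 hours and 3 times at 24 hours, measured after 30 minutes of BMP6." These are increases of 50% and 200%. If you have room for only one figure, use "threefold at 24 hours".

The time belongs with the number because the effect grows between your two measurements. Averaging them to 2.25 would describe neither treatment. You also cannot call threefold the maximum, since Smad6 could still be rising at 24 hours or could have peaked between samples.

Smad6 is itself a BMP target, so it is reasonable to ask whether BMP6 accounts for the increase. However, the vehicle wells receive the same pulse, and 30 minutes allows little time for transcription and new protein to accumulate. It does not explain the difference between the groups. Your staggered starts and matched vehicle wells likewise account for time in culture, so the ratios can be attributed to metformin.

Calculate the ratio within each of the three repeats, using unsaturated bands, and show the individual values with their geometric mean and spread. Keep the concentration in the sentence too, because the figures describe a 5 mM culture treatment, which is roughly a hundred or more times typical plasma levels in patients.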